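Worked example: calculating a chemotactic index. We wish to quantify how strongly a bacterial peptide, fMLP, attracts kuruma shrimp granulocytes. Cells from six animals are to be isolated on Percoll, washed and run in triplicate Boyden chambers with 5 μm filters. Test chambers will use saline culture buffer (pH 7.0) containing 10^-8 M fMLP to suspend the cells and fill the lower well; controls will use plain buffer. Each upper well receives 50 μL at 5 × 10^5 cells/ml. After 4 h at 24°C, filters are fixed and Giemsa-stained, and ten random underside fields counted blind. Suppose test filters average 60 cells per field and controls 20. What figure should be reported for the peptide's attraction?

Start by following the peptide. The same 10^-8 M fMLP buffer suspends the cells and fills the lower well, so the concentration is equal on both sides of the filter from the outset. The cells have no imposed gradient to follow. Uptake or breakdown by cells in the upper well could create a shallow one, but its size is unknown and it cannot support a claim of attraction.

Now follow the cells. About 25,000 enter each upper well, and you count only those that cross and remain attached underneath. Uniform fMLP can raise that count by speeding random movement. It could also alter adhesion, and hence how many drop into the lower well. Detachment alone would require controls to lose at least two thirds of their arrivals, so increased motility is the likelier explanation for these adherent cells.

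The arithmetic gives 60/20 = 3, but report it as a threefold increase in migration in uniform fMLP, consistent with chemokinesis. No chemotactic index can be obtained from this design. To measure attraction, suspend cells in plain buffer with fMLP only below, and compare that with buffer on both sides, fMLP on both sides and fMLP only above. Chemotaxis is supported if migration up the gradient exceeds that in uniform peptide, ideally across a checkerboard of concentrations.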